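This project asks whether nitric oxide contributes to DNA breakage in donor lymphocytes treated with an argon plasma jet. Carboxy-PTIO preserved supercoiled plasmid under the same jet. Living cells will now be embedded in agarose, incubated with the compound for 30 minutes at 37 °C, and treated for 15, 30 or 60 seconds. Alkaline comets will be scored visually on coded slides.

The analysis depends first on lymphocytes given carboxy-PTIO without plasma. The compound alone can produce roughly 60% comet damage, which plasma leaves unchanged, so comparing only treated slides could wrongly dismiss nitric oxide. Plasmid lacks metabolism, membranes and nucleases and gives no warning. Because the compound appears harmless in some other cells and assays, the analyst must check it locally.

1. We will compare unexposed scavenger, solvent and buffer slides under identical embedding and incubation conditions, alongside a positive control.
2. If damage exceeds buffer beyond replicate variation, we will reduce the concentration or incubation time and reconfirm plasmid protection. Failing that, we will change scavenger.
3. We will plot raw scores from three independent experiments, including zero seconds and staying below saturation.
4. Given low, similar baselines, protection will equal 1 − (S − S₀)/(V − V₀), where S and V are exposed scavenger and vehicle scores, and S₀ and V₀ are their baselines.

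Any attribution will require an unrelated scavenger or direct measurement. If the baseline stays high, we will report reagent damage and leave nitric oxide's cellular role undetermined.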